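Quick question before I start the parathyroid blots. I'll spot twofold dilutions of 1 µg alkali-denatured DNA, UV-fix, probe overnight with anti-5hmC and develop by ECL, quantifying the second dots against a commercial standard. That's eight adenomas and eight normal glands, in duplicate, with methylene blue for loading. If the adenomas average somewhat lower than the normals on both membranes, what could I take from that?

A dot blot reports antibody-accessible 5hmC in the DNA retained on the membrane, so unequal loading is the first consideration. A modest difference could arise if one group consistently deposited less DNA, but methylene blue should reveal that, and alkali denaturation degrades much of any contaminating RNA.

The second dots, about 500 ng, could also approach saturation of the membrane or ECL signal. This would generally compress a difference rather than create one, and the dilution series and standard will show whether they lie in the responsive range.

Normal glands also contain more fat and stroma than adenomas. Adipocytes contribute little DNA for their volume, however, so parenchymal cells should dominate both preparations. If other cells supplied roughly a fifth more of the DNA in normal glands, they would need about twice the parenchymal 5hmC level to produce a 20% excess. Some contribution is possible, but it is not the likeliest full explanation.

Provided loading is comparable and the gap stands out against variation between glands, the result would support modestly lower global 5hmC in adenoma tissue DNA. Agreement between membranes shows technical reproducibility, with the sample size still eight per group. The finding is semiquantitative and would not identify the affected loci or establish reduced TET activity.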